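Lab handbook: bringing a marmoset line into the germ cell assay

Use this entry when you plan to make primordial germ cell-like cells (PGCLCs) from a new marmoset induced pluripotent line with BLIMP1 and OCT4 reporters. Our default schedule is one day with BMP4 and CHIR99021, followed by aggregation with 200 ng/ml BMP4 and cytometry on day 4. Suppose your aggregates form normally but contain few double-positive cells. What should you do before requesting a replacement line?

1. Divide one preinduced batch among zero, intermediate and 200 ng/ml aggregate BMP4. Further BMP4 can suppress induction after this kind of preinduction, so failure at the default dose is insufficient grounds for rejecting a line. The evidence comes from rhinoceros cells, and this comparison tells you whether it applies to yours.
2. Hold the other ingredients steady, and add no BMP inhibitor. Blocking the pathway would also block any BMP signal the cells might still need.
3. Gate BLIMP1 against undifferentiated cells and OCT4 against reporter-free cells. Never label the zero wells as negative controls, because they could contain your largest PGCLC population.
4. Record the day 4 double-positive percentage, and multiply the positive fraction by live cells per aggregate. This yield shows whether a richer sample also supplies more cells.
5. Act on the comparison. When all doses fail, review preinduction and WNT inhibition. When added BMP4 leads, retain that dose. When zero leads, verify the cells with SOX17, TFAP2C and OCT4 staining, repeat, and enter BMP4-free aggregation as that line's standard.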